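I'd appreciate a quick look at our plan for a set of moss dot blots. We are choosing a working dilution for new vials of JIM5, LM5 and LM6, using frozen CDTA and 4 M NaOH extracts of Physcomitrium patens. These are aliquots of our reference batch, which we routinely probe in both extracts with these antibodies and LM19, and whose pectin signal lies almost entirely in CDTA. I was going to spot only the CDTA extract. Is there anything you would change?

Spotting only CDTA is right for this job. Leaving out the alkali extract is risky when pectin resists the chelator, as it does in spikemosses, or when nobody knows how the material behaves. In those cases the pectin antibodies, even JIM5, need to go on NaOH as well. You already probe both extracts of this very batch and know where its epitopes end up, so the conventional choice stands.

Thaw one CDTA aliquot, mix it well and prepare a serial dilution. Spot equal volumes onto identical membrane strips, including an extraction buffer blank on each. After blocking, incubate the strips with several dilutions of each new antibody, bracketing your current working dilution. Run one strip with the old vial, if any remains, and another with secondary antibody alone.

Keep the secondary concentration, washes and development time the same throughout. For each antibody, choose the most dilute solution that gives clear, unsaturated spots over a useful range with low background. Record that dilution with the lot number, and leave the NaOH aliquots in the freezer.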